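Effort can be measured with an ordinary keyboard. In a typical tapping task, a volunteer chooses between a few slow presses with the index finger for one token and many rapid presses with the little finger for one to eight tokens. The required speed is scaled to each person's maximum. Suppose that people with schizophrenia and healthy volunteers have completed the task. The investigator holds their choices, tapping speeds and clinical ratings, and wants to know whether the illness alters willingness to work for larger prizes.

Before comparing averages, find out who chose rapid tapping on every trial, even when it earned nothing extra. Such inflexible responders can make up about a quarter of patients, some three times their share among controls.

If their share is p and everyone else chooses hard at rate f, the group average is p + (1 − p)f. For illustration, with f = 0.1, a group with p = 0.24 averages about 0.32, while one with p = 0.08 averages about 0.17. Patients thus appear more industrious for small prizes although the flexible members of both groups behave identically. For large prizes, the same uplift can cover a real shortfall. A mixed model is no guarantee against this, because bell-shaped random effects may describe a cluster at the ceiling badly.

Fix the following procedure in advance, including which fit is primary.

1. Graph individual choices against prize, marking always-hard and always-easy responders separately.
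2. Tabulate both types by group and apply Fisher's exact test.
3. Run one mixed logistic regression twice, with and without them. Include group, prize, their interaction, age, sex, any site term, and participant intercepts and slopes.
4. From each run, present group contrasts with confidence intervals at every prize and for the largest minus the smallest.
5. Compare marked and unmarked participants on symptoms and calibrated speed, allowing for diagnosis.
6. Examine links between symptoms and choices in both samples.

Removal depends on the outcome and automatically lowers the mean more where more always-hard responders are lost. When the runs disagree, report both how common inflexibility is and how the flexible participants differ. Its cause is unknown, so it should not be labeled high motivation.

The imbalance does not appear in every laboratory. Let your own counts decide how much it matters, since rare and evenly spread cases change little.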